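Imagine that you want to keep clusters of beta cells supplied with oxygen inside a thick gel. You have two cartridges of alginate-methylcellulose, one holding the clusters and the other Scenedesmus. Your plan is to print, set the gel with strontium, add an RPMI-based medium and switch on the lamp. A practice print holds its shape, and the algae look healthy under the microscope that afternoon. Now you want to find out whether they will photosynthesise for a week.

Look at which liquid comes right after the strontium. It is mammalian medium, and that sequence can kill the algae. They die over several days, so your afternoon at the microscope would miss it.

What saves them is five minutes in their own TRIS-phosphate medium, TP, in between. With that pause, expect photosynthesis to recover to roughly normal. With a quick rinse, expect to lose most of it.

Let's go through the procedure. First, make TP with 0.75 grams per litre of sodium nitrate, leaving out the ammonium chloride, which hurts mammalian cells. Second, mix three parts RPMI with one part TP, keeping serum, supplements and algal trace elements at full strength. Use ampicillin at 100 micrograms per millilitre, because penicillin/streptomycin harms algae. Third, print the algae around the clusters, close but barely touching. Fourth, crosslink for ten minutes in 70 millimolar strontium chloride and draw it off.

Fifth, and please underline this, put the entire construct under TP immediately and wait five minutes. Are you worried about strontium phosphate precipitating? RPMI has more phosphate than TP does, and the gel stays intact.

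Sixth, change to your mixed medium. Incubate at 37 degrees in 5% carbon dioxide under red light, 590 to 660 nanometres, at about 100 micromoles of photons per square metre per second. Constant white light can kill most of your beta cells within a day.

We don't know why the pause works or whether simple buffer would do, and the evidence is limited to one strain in this mixture. So check yours on days one, four and seven, with soaked prints, unsoaked prints and algae left in TP. Watch for greening. Subtract steady fluorescence in the light from the maximum during a saturating pulse, and divide by that maximum. That is your photosynthetic yield. Recovery can take four to seven days, so measure oxygen before giving up. And count living beta cells with and without the soak, because the insulin stimulation index can conceal heavy losses.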